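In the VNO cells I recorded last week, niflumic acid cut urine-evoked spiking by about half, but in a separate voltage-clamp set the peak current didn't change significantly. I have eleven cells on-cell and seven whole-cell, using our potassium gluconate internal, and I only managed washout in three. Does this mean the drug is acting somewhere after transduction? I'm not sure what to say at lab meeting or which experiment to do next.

Not yet. My best bet is that your internal hid the effect. Niflumic acid blocks the calcium-activated chloride current that amplifies transduction in these cells. On-cell recording preserves their high chloride, whereas gluconate typically brings the chloride reversal close to the holding potential, leaving little current to block. Check your peaks against the noise too, since dilute urine may evoke only a few pA even with high chloride. The drug could also affect excitability, since it hits other channels, or seven cells may simply be too few. With only three washouts, rundown could contribute too.

Next, interleave your gluconate internal with one based on about 140 mM KCl, holding at -70 mV after junction potential correction. Keep the drug concentration unchanged and calcium buffering low. Record three baseline urine responses a minute or two apart, then drug and washout, measuring charge as well as peak. Aim for about ten cells per group across several mice, with time-matched vehicle controls.

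If currents stay tiny, pilot 10 nM 17β-estradiol 3,17-disulfate (E1050), which can give hundreds of pA in a small subset of apical neurons. Confirm that in your slices, and repeat the spiking test with it.

Block that appears only with high chloride supports an effect on the chloride component of transduction. Add current steps in the same cells, since reduced firing to injected current would point downstream. If it remains ambiguous, try gramicidin perforated patch, which preserves native chloride, or the more selective TMEM16A blocker Ani9.

At lab meeting, show the paired data and say, "Niflumic acid roughly halved spiking, but our low-chloride recordings can't locate the effect, so I'm repeating them in high chloride."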